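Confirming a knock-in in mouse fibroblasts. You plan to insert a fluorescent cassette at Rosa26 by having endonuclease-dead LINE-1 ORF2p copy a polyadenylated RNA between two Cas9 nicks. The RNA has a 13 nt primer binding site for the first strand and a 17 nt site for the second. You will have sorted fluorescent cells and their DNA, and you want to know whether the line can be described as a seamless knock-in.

Fluorescence cannot confirm this. At AAVS1 in HEK293T cells, those lengths leave indels in about half of first-strand junction reads, even after sorting, while the other junction is nearly clean. Lengthening both sites to 30 nt makes roughly 80% of first-strand reads clean at a similar insertion rate, whereas 50 nt lowers that rate. Accuracy varies by locus, and the benefit in mouse cells is not established. Rebuild with two 30 nt sites, sequence each junction separately in independently edited pools, and base your description on both indel-free fractions.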